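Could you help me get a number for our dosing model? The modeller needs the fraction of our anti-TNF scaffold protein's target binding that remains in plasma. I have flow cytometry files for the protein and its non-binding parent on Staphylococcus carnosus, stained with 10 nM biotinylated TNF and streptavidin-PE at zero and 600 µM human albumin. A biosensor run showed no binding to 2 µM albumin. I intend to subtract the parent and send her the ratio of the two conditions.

Hold that ratio until you have run one more plate, because it could make your dose estimate too low. Plasma-level albumin can lift the PE signal of target binders without moving a non-binder. Your number could thus combine an assay gain with a competitive loss, and the parent cannot separate them.

First, display an unrelated TNF binder with no albumin affinity, ideally on a different scaffold. This is the essential addition. Make sure the display tag does not bind albumin either.

Second, keep TNF at 10 nM and stain at 0, 20, 150, 300, 450 and 600 µM albumin. Take your lead, this reference, the parent and an irrelevant binder through the entire series.

Third, inspect the curves. If the negatives climb, resolve nonspecific staining. If only the TNF binders climb, and do so together, you have an assay effect. If the lead drops while the reference does not, suspect competition.

Fourth, subtract background and divide by display level. Divide each result by that clone's albumin-free value to obtain R, and calculate Q = R(lead)/R(reference). Q near one means tolerance comparable to the reference.

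Fifth, compare any decline with occupancy = T/[T + Kt(1 + A/Ka)], scaled to its value without albumin. T and A are free TNF and albumin, with dissociation constants Kt and Ka. Your biosensor run leaves this open: a Ka of 300 µM gives under 1% albumin occupancy at 2 µM, yet halves target occupancy at 600 µM when T equals Kt.

Finally, give the modeller Q as a provisional estimate for 10 nM TNF in purified albumin. Evidence for the gain is sparse, and Q rests on an unvalidated assumption of equal proportional enhancement, so match occupancies and check a second reference. Enter a shared rise as retained binding. Change Kt only after kinetic measurements or TNF titrations with separately fitted plateaus.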